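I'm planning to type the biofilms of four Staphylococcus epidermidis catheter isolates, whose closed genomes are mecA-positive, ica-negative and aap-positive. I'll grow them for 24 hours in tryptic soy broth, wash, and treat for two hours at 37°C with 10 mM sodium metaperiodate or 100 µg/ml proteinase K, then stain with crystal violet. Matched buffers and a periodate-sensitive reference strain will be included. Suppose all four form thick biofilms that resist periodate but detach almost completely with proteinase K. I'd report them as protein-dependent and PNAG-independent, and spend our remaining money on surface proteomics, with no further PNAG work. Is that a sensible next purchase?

The purchase rests on two inferences, that protein holds these biofilms together and that PNAG is not needed. The second deserves attention first, because periodate resistance is weak evidence alone. Periodate attacks neighbouring hydroxyl groups, and oxidising a polysaccharide does not always detach the biofilm containing it. Results on this vary between labs, with some finding no such resistance in PNAG-dependent biofilms. The sensitive reference shows that the reagent works, but cannot show that every matrix responds alike. Likewise, proteinase K can release a mixed matrix by cutting its protein anchors.

Those ambiguities would matter in an ica-positive isolate. These four, however, lack the operon that S. epidermidis uses to make PNAG, and because their genomes are closed, it is very unlikely to be hiding in an assembly gap. Salt, glucose or another inducing condition cannot switch on absent genes. PNAG independence thus has strong support that does not rely on periodate chemistry.

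For protein dependence, the matched buffers account for loss caused by washing or incubation alone. Almost complete removal of a thick biofilm is also too large an effect to attribute plausibly to altered crystal violet staining. Extracellular DNA or teichoic acids may contribute, but their presence would not contradict a requirement for protein. The phenotype fits the aap-positive genotype, and nothing about carrying mecA conflicts with it.

What remains unknown is which proteins are responsible. Aap is a good candidate, although Embp and other surface proteins could contribute, and proteinase K does not distinguish among them. Proteomics addresses that gap by identifying the candidates actually present, even though abundance alone will not prove function.

Surface proteomics on biofilms grown the same way is a sensible next purchase. The isolates can be reported with high confidence as protein-dependent and PNAG-independent under the tested conditions, and further PNAG work is unnecessary.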